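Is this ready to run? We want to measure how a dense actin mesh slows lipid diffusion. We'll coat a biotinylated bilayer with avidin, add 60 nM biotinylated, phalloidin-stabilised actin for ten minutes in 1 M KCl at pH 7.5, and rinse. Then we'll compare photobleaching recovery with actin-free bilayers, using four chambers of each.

Your binding step takes place among a vast excess of supposedly passive ions. Each interacts weakly, but together they can mask the charges that bring molecules close. Mass spectrometrists meet this when salt makes a floppy protein expand by weakening the attraction between its oppositely charged ends.

Your opposite charges are on avidin and actin. Probably because their attraction is screened, very few filaments attach at 1 M. You could conclude that a mesh doesn't slow lipids without ever having made one.

Biotin's affinity helps only after filaments reach the linker, so load on avidin at 50 mM KCl. Repeat the additions until coverage plateaus, rinse at that salt, and confirm stationary lines by TIRF in your measurement buffer. Test nonspecific sticking separately with unbiotinylated filaments, and use neutravidin if many remain.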